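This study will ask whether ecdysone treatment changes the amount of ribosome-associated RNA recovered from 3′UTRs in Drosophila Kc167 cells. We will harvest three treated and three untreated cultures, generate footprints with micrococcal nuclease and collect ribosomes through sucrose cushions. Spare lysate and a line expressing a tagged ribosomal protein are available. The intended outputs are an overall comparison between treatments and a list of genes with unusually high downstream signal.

Salt will be controlled as a digestion variable. Using it as a cleanup wash would mislead us, because 3′UTR footprints persist in high salt and are preferentially lost to nuclease. We expect a larger share at 350 mM than at 100 mM, and a smaller share after heavier digestion. Replication is limited and laboratories have had mixed results, so we will confirm this first.

1. We will start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units of enzyme for 40–60 minutes at room temperature. Detergent will stay constant because it also affects the share. These conditions are unsuitable for assigning reading frames.

2. We will split spare lysate between 100 and 350 mM KCl and titrate the enzyme in each. A salt difference that vanishes at equivalent digestion will point to enzyme activity. Any switch to gradient-purified monosomes will require repeating this pilot.

3. We will assess digestion by sucrose gradients, footprint lengths and the 18S rRNA read share, then compare treatments only at the same salt and matched digestion. RNase I will not serve as a neutral reference, since it favors short transcripts and can damage small subunits in high salt.

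4. We will calculate 3′UTR reads divided by all mRNA reads. For genes with at least 100 reads, we will plot this against 3′UTR length divided by transcript length before proposing regulation, since relative length may explain around two thirds of the variance.

5. We will look for fragments shorter than coding footprints, with density tapering through downstream stop codons, which would argue against readthrough.

6. We will examine their origin by purifying tagged ribosomes, searching peaks for binding-protein motifs, and adding foreign RNA before digestion to reveal binding after lysis.

Signal passing these checks will be described as ribosome-associated. It could represent post-termination ribosomes or surface-bound RNA, and will not be taken as proof of translation.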